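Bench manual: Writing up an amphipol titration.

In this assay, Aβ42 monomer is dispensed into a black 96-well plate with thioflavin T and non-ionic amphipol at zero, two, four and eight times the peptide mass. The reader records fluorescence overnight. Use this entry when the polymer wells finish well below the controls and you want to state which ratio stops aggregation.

1. Label the plot as fluorescence, without converting to percent inhibition. Fibrils can grow abundantly from monomer in amphipol while giving little signal, possibly because bound polymer excludes dye.

2. Once controls have fibrillated, image them alongside each candidate ratio by negative-stain electron microscopy, which needs no dye binding. Apply roughly 15 μM peptide to glow-discharged carbon grids for one minute, stain with 0.75% uranyl formate, and survey several fields.

3. Include polymer alone, because its 5 nm spheres can pass for oligomers.

4. Claim suppression only where dim wells also lack fibrils, and then identify the soluble material by size exclusion chromatography and limited proteolysis. Evidence for masking is limited and qualitative, so each ratio needs its own check.

5. To rank ratios without dye, spin down the aggregates and calculate 1 − (supernatant concentration / total concentration).

6. If you need stable oligomers, assemble them in dodecyl phosphocholine before adding amphipol, then remove detergent with adsorbent beads. This order avoids fibrils, a difference the plate reader barely detects.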